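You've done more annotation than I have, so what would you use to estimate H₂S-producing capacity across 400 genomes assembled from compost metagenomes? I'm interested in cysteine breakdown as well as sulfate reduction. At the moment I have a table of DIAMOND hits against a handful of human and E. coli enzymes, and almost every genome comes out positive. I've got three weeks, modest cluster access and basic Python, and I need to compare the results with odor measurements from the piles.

I'd use KofamScan with its family-specific thresholds, then score pathways. Your DIAMOND search probably picks up related housekeeping PLP enzymes, although cysteine breakdown really is widespread, so expect many positives even after cleanup.

In week one, run CheckM2 and GTDB-Tk, keep genomes above about 70% completeness and below 10% contamination, and dereplicate at 95% ANI. Call proteins with Prodigal and search only the sulfur profiles, which should take hours on 8 to 16 cores. Score these separately:

- For sulfate reduction, require dsrAB, supported by dsrC, dsrD, sat, aprAB and qmoABC. Check direction with DiSCo or a DsrAB tree, since sulfur oxidizers carry reverse Dsr.
- For other respiratory sources, look for asrABC, phsABC, and dsrAB without the sulfate activation genes. Confirm phsA by its neighbors.
- For stronger cysteine evidence, count cyuA (yhaM), dcyD and mgl, checking dcyD against ACC deaminases. The mgl product also makes methanethiol, which matters for odor.
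- Treat metC, malY, tnaA, sseA and CBS/CSE homologs as weaker evidence. Exclude cysK, cysM, cysJI and iscS from the score because they mainly serve biosynthesis. Even strong hits to human CBS are often CysK or CysM, which normally consume sulfide, so count them only if they fit the CBS profile better.

In week two, inspect borderline hits and map each pile's reads with CoverM. Sum the relative abundance of genomes in each category, since genome counts alone say little about a pile. Record the unmapped fraction too.

Use week three for Spearman correlations between a few preselected scores and odor, treating piles as the replicates. Plot moisture, temperature and aeration alongside them, because anaerobic pockets may matter more than gene content. Use measured H₂S if available, as ammonia and volatile fatty acids also smell.

METABOLIC is a good alternative if it's already installed and you want broader pathway summaries. If few reads map to your genomes, search the reads against SCycDB, since rare sulfate reducers often escape binning.

Before scaling up, test E. coli K-12, Salmonella Typhimurium and Desulfovibrio vulgaris Hildenborough. Only the last should score as a dissimilatory sulfate reducer.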